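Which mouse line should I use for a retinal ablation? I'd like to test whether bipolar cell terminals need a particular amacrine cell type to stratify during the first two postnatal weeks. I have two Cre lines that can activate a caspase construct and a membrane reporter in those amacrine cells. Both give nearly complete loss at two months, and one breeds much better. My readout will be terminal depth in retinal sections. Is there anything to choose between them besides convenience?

Measure how much amacrine material each line leaves during those two weeks, before choosing. Collect ablated pups and same-age reporter controls at stages spanning stratification, plus adults. At matched retinal position and depth, divide mean reporter intensity by mean neuropil counterstain, then divide the ablated result by the control result. Back up apparent loss with a Cre-independent marker, since cells that haven't recombined won't show your reporter.

Lines that match at two months could differ greatly in pups. The known example is hid in pupal fly T4 neurons, where something like a quarter to half of the dendritic signal is still there two days after driver onset, despite almost complete adult loss. Those numbers are rough and aren't established for mouse retina, which is why you need your own.

Normal terminal depth supports independence only for the time when the amacrine cells were largely absent. If plenty persists throughout, you have a partial ablation and that result settles nothing. Take the line that leaves least during stratification with retinal architecture intact, even if it breeds worse.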